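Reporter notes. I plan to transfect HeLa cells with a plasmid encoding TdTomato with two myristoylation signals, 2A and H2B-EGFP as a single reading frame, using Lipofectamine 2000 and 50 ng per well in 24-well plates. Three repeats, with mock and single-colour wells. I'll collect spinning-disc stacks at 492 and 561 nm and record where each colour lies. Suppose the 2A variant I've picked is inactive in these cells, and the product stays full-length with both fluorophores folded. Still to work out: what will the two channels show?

With no 2A activity, each molecule carries the myristoylation signals, TdTomato, H2B and EGFP on one chain. The lipid anchor favours membranes, while H2B favours nuclear import and chromatin binding.

Could those competing tags give red membranes and green nuclei anyway, mimicking successful separation? That would require the two fluorophores to travel to different places, and they are covalently joined. The tags may divide the molecules between compartments, but every molecule sent to the membrane brings its EGFP, and every one entering the nucleus brings its TdTomato. Since the product stays full-length and both fluorophores are folded, there is no route to separate red and green pools. Energy transfer could dim the green somewhat, but would do so wherever the fusion sits. The single-colour wells will establish bleed-through, and the mock wells will establish background.

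Which tag dominates is harder to predict. The fusion could lie at the plasma membrane, on internal membranes, in the nucleus or in a mixture of these, and the balance may vary with expression level. That does not affect the comparison between channels.

In all three repeats, red and green should therefore coincide in transfected cells, at a roughly constant ratio across labelled structures. Merged images will show one shared pattern, without the red outline around a green-only nucleus that a working 2A would give.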